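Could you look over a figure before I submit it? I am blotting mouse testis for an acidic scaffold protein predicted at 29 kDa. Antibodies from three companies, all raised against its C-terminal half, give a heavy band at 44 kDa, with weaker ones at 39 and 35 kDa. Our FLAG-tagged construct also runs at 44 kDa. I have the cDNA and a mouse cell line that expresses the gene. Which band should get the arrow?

Hold off on the arrow, because all three bands are still candidates. Antibodies raised against overlapping sequence can recognize the same abundant off-target, whichever company sells them. FLAG can also slow a protein more than its mass predicts, bringing your standard level with that off-target. Your scaffold could be one of the weaker, lower bands.

1. Obtain an antibody against the N-terminus, checking that its immunogen overlaps none of the others.
2. Transfect untagged cDNA, FLAG-tagged cDNA and empty vector. Run the lysates beside testis and probe for the scaffold itself. The untagged product is your position reference.
3. Most importantly, knock the gene down in your cell line and confirm depletion by RT-qPCR. Blot equal amounts of depleted and parental lysate with all four antibodies, scoring the 44, 39 and 35 kDa bands separately.

Give the arrow to the band that weakens on depletion, appears with antibodies against both ends and migrates consistently with the untagged product. Mark any band that survives effective depletion as probably nonspecific. If you must submit first, state the apparent sizes and leave the identities open.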